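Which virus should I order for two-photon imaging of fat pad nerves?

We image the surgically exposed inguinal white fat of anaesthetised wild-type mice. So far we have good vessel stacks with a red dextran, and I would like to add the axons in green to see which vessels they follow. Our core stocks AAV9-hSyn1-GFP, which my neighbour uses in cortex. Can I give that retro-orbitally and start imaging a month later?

Best answer: Order AAV9-EF1α-GFP, give 1e12 vector genomes, and wait four weeks. Delivered systemically, hSyn1 can miss this depot's tyrosine hydroxylase (TH) and CGRP axons, although most contain synapsin. Innervated vessels would look bare, and even anti-GFP staining afterwards would not recover the fibres. EF1α reaches both classes and lights up fewer non-neuronal cells than CAG. Identify fibres by counterstaining, or restrict expression with Cre. Experience varies between labs, so fix one pilot pad and check GFP against both markers before collecting live data.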